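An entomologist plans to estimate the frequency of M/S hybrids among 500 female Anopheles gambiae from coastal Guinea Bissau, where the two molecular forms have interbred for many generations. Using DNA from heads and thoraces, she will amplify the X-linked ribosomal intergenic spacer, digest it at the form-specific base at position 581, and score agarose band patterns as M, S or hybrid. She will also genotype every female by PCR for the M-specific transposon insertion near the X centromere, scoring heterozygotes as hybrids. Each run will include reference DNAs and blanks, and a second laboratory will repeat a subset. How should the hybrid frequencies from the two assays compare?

The ribosomal spacer is a tandem array of hundreds of copies, whereas the transposon insertion is a single-copy marker. A female heterozygous for the insertion must have one X chromosome with it and one without. A female showing both spacer patterns need only have both kinds of repeat somewhere in her arrays.

Where the forms rarely interbreed, this distinction matters little, because concerted evolution keeps each array nearly uniform. Here, however, many generations of interbreeding have given M and S arrays repeated opportunities to exchange repeats by unequal crossing over or gene conversion. Recombination is low near the centromere, but mixed arrays are inherited once formed and are homogenised only slowly. A single X chromosome can therefore carry both types, and a female homozygous at the insertion site can give a hybrid digest.

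Errors can also run the other way, since a strongly unequal mixture may leave the minority band too faint to see. However, most insertion heterozygotes will still carry plenty of both repeat types, while mixed arrays add apparent hybrids from both homozygous classes. The net effect should be an excess of spacer hybrids, although its size cannot be predicted from the design.

The controls will not remove this difference. Using heads and thoraces excludes stored sperm, and reference DNAs and blanks check digestion and contamination, but mixed repeats are really present in the mosquito, so the second laboratory should reproduce the discordance.

The spacer assay should thus give a higher hybrid frequency, with many discordant females being insertion homozygotes with mixed, often uneven, spacer bands. She should use the insertion to estimate M/S heterozygosity in this region of the X and report the spacer results separately. Neither figure counts first-generation hybrids specifically, because separating those from later backcrosses requires multiple unlinked markers.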